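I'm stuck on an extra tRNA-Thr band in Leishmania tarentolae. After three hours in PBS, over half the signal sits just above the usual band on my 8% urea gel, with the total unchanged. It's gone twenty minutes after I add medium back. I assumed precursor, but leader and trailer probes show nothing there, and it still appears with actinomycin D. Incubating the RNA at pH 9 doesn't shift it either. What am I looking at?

My best bet is mature tRNA-Thr that has lost its 3′ CCA. Constant total signal and persistence in actinomycin D point to conversion of existing molecules, and the pH 9 result argues against charging. I would consider three causes:

1. The CCA end has been trimmed. Starved Trypanosoma brucei shortens its tRNAs this way and rapidly repairs them on refeeding, which fits your timing. Its CCA-less tRNA-Thr runs just above the intact form on 8% polyacrylamide/7 M urea despite being shorter, possibly because of folding that survives in urea. Leishmania is a close relative, but you need to confirm this from the ends.
2. A few untemplated nucleotides have been added, such as a short U or A tail or extra CCA. A trailer probe would miss this.
3. A modification or folding difference is changing mobility without changing length.

The quickest check is to deacylate fed, starved and refed RNA and treat it with CCA-adding enzyme, CTP and ATP. A trimmed band should move down to the usual position. Alternatively, ligate an adapter using a splint that requires complete CCA, which should shift only intact tRNA. A urea gel containing 30 to 40% formamide at about 50 °C can test for residual structure, but a band that stays above could still be trimmed.

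To settle it, cut out both bands, deacylate, and treat with T4 polynucleotide kinase without ATP to remove any terminal phosphate. Ligate a preadenylated 3′ adapter, amplify with a tRNA-Thr primer, and sequence about 20 clones per band. For this step, avoid adapters that pair with CCA, since they would exclude the molecules you are looking for.

If modifications block reverse transcription, use oligo-directed RNase H cleavage to release a 3′ fragment of about 20 nucleotides and probe it on a 15 to 20% gel, where mobility should reflect length more faithfully. If the ends prove identical, move to nucleoside LC-MS of the purified tRNA.

Lyse starved cells straight from PBS, since any rinse in medium could start the reversal. Also reprobe your existing blot for two other tRNAs, as trimming may be general, though their trimmed forms could run on either side of the intact band.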